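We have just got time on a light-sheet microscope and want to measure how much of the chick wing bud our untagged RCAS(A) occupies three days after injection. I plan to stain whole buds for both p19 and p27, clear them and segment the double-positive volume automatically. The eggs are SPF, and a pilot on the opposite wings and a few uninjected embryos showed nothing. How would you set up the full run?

Segmenting that signal could inflate your infected volumes. SPF embryos commonly co-express endogenous p19 and p27 in clone-like patches. These vary by site and between flockmates, so your blank pilot cannot clear an injected wing. The evidence comes from heads, and the frequency in limbs is unknown.

Label the subgroup A envelope instead, which distinguishes your vector from the subgroup E endogenous loci. Use subgroup-specific antiserum or a subgroup-specific gp85 in situ probe. Validate it in cleared whole mounts, requiring signal in known infected tissue and none in uninjected Gag-positive tissue, then segment that channel.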